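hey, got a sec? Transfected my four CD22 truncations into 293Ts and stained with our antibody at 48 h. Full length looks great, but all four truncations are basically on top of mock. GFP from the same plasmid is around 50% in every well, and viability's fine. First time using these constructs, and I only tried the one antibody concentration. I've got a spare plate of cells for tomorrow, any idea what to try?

My best bet is that the truncations aren't reaching the surface, although they could all simply lack the epitope. GFP only tells you the plasmid got in. Concentration is unlikely to be the problem, since full length stains well.

Check the maps and sequencing today, with these causes in mind:

1. The proteins may be misfolded and stuck in the ER. Cuts within an Ig domain often do this, and the fix is to move the boundaries into the linkers.
2. All four may lack the epitope. If they're nested N-terminal deletions, this becomes my first choice, because a domain 1 binder would give exactly your result.
3. They may share a cloning error. Each needs a signal peptide, an intact reading frame and a transmembrane segment.

Tomorrow, transfect the same set, including full length and mock. At 48 h, lift with EDTA and split each well for live and fixed, permeabilized staining. Use your antibody alongside an anti-tag antibody or a polyclonal against the CD22 ectodomain, gating on GFP-positive cells. For surface staining, the tag must be extracellular.

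If the second antibody stains live cells and yours doesn't, the epitope is probably missing or disrupted. Signal only after permeabilization means retention, while no signal either way suggests poor expression or degradation, provided full length works. Save a pellet for a Western too, since Endo H sensitivity would support ER retention.

If you have no second antibody, permeabilize and use yours anyway. A positive would be informative, though a negative wouldn't settle it.

Should you need to rebuild, put a FLAG tag just after the signal peptide and include a construct with domains 1 and 2 on a membrane anchor. If truncations still won't traffic, swap domains with mouse CD22, provided your antibody doesn't recognize it, as chimeras usually fold better.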